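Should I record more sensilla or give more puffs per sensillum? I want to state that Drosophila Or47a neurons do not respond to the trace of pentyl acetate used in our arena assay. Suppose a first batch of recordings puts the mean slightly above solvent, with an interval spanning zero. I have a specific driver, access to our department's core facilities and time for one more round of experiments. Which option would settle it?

Neither would establish silence. More sensilla from new flies are generally better for narrowing the interval, but you would still have an upper bound.

I would spend that round imaging the axon terminals. This can pick up responses missed by cell-averaged spike counts, probably because a glomerulus combines dozens of axons. The evidence is slim and comes from ab4a neurons with E2-hexenal, so a missed Or47a response is a possibility to test.

Use your driver to express GCaMP6f, open the head capsule, and find a two-photon plane containing both glomeruli. Acquire at 11 Hz with 925 nm light. Bracket the arena concentration in an ascending series with solvent trials mixed in, giving three 500 ms pulses per stimulus, 45 s apart. Average ΔF/F across every glomerular pixel and the three repeats. Don't convert this into spike rates, because calcium and firing can diverge.

If the arena dose exceeds solvent on a rising curve, drop the claim of no response. Otherwise, write "not detected by either method" and give both confidence intervals.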